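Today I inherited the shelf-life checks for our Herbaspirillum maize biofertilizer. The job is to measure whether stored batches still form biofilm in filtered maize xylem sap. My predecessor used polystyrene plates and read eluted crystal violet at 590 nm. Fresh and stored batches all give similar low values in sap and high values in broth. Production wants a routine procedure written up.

If even fresh cells barely register, this assay has no room to reveal deterioration. These bacteria may need something like a vessel wall to attach in sap, so I should examine the surface before raising the dose.

I will try carboxymethyl cellulose coupled to dopamine, using glass-bottomed plates because its performance on polystyrene is unknown. Wells will receive 0, 5, 10 or 20 mg/mL, made alkaline with 20 µL of 1 M NaOH per mL. After a night at 37°C and three rinses, I can check spare wells with Calcofluor White.

Fresh cultures go in first, in sap and broth, at OD600 0.1 for 24 hours at 28°C. I need final growth readings and bacteria-free controls throughout, as the film may capture stain. I will use 1% crystal violet for 25 minutes, wash three times, and score fractional coverage in ten fields per condition.

There is little evidence to lean on, so independent cultures must clearly exceed their controls before I compare batches. I will keep absorbance only if blank-corrected readings, after elution in 200 µL of 95% ethanol, track the images.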